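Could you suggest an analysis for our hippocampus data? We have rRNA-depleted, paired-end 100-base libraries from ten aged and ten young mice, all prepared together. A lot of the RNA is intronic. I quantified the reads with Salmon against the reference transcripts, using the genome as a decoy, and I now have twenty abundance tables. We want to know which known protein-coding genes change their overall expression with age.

Go ahead with standard differential expression. Intron-rich libraries need extra care when STAR or HISAT2 aligns them to a genome, because those programs can split an unspliced read between nearby repeat copies and invent an intron. Such junctions need screening by flank similarity and copy number before assembly or splicing analysis. Your Salmon run matched reads to existing transcripts and created no junctions, so there is nothing to screen. Summarize to genes with tximport, check sample clustering, test age in DESeq2, and report fold changes with adjusted p-values.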